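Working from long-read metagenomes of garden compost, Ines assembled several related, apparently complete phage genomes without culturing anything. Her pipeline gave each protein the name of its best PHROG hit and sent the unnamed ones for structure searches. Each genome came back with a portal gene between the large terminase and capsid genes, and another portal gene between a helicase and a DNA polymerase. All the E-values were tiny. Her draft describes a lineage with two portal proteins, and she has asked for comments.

The claim of two portals is premature. A tiny E-value shows that a protein resembles a family, but says nothing about whether that family was named correctly. A wrong name would recur in every related genome, and this pipeline would miss it because named proteins never reach the structure search. Assembling genomes from compost changes none of that.

Ines should revise the analysis as follows.

1. Confirm membership by building HHblits profiles against UniRef30 and searching PHROG, accepting probabilities of at least 80% and E-values of at most 1e-4.
2. List all normally single roles that appear twice. Here the portal among the head genes is the favored copy, and the other needs investigating.
3. Search every profile, named or not, against pdb70. Consider hits with probability above 80% and E-value below 1e-3. This is the most important change. Check coverage, since one small shared domain cannot establish a whole protein's function.
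4. Ask which candidate function suits the neighbors. A helicase and a polymerase suggest DNA replication, although position alone cannot overturn a label in mosaic phage genomes.
5. If structures and neighbors agree on another role, assign it as putative, however strong the PHROG hit, and record the old label, release and evidence. If they conflict or reveal nothing, report the function as uncertain. Keep any label that they support.

She should then check that the gene arrangement recurs in relatives and that each genome retains a convincing portal. Relatives that merely inherit the same name add no confirmation.

There is a precedent in phrog_800, called "terminase small subunit" in the September 2021 release. In Kuttervirus it lies far from the terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. That correction is computational and does not reveal how often labels fail, so her protein must be judged on its own evidence.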